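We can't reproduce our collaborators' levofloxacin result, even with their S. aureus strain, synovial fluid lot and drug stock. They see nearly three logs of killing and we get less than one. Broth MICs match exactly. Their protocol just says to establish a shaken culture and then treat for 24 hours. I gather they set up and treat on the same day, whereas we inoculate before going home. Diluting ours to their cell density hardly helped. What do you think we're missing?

My best bet is the age of the culture at treatment. Theirs has probably had a few hours to form microscopic aggregates, while yours has had all night to form visible clumps of slow-growing cells, which can tolerate levofloxacin much better. Dilution lowers the count but doesn't break up aggregates or immediately restore growth, and broth MICs wouldn't reveal any of this.

Ask for their actual inoculum and their inoculation and dosing times, then treat cultures aged about 2, 6 and 16 hours for 24 hours each. From 10⁵ CFU/ml, expect microscopic aggregates at about 6 hours and visible clumps by about 9. Timing varies between setups, so have both labs check by eye and microscope at dosing. Include untreated controls and calculate killing from each culture's own dispersed count at dosing. If the young cultures approach three logs, you've found it.

If they don't, I'd check these in order:

1. Your counting methods may differ. Undispersed clumps undercount survivors, and levofloxacin carried onto agar can suppress them, so their kill could be overstated. Split one treated culture and process it by both methods, including any washing, digestion and sonication.

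2. You may be calculating killing differently. A reduction against the untreated 24-hour control can be far larger than one against the count at dosing. Exchanging raw counts settles this without an experiment.

3. Mixing or starter cultures may differ. Vessel shape, fill volume, shaker speed and orbit affect aggregation and aeration, so copy theirs, along with the starter's growth phase and the percentage of fluid.

Should the gap persist, have someone watch a complete run in the other lab, even by video.

Once you agree, write the target aggregate size and pre-incubation time into the protocol, the latter to within about 15 minutes. I'd keep the overnight condition as a second arm, because both results may be right, and infected joints can contain microscopic aggregates or visible clumps.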